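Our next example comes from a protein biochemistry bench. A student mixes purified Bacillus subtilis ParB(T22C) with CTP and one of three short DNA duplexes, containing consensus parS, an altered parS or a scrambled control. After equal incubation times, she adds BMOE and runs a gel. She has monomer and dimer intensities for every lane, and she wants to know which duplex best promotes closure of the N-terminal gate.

A cross-link records the shape a protein holds when the reagent arrives. That causes trouble if you use it to count chromosome-bound ParB in cells, where much of the bound protein apparently sits open and hydrolysis mutants close even without parS. But look at what she has. Her protein is purified, so CTP and parS give a clear dimer, and closure is the very thing she is asking about. She should go ahead. Divide dimer by dimer plus monomer in each lane, subtract the scrambled control, and rank the duplexes across replicates.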